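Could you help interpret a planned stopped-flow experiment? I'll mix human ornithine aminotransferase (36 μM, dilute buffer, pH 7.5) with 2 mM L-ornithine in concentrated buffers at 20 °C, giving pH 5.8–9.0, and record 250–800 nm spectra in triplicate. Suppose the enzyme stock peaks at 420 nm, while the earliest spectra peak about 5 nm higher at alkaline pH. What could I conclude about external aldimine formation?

I start with what separates the two spectra. The mixed sample has gained ornithine, but it also has a different pH and buffer strength from the stock, so I need to ask whether those alone could move the peak from 420 to 425 nm.

The 420 nm band belongs to the protonated internal aldimine between PLP and lysine. Deprotonating it at alkaline pH would weaken that band and add absorbance around 340–360 nm, which is the wrong direction for this shift. A nearby ionization or buffer binding could move it a few nanometers, so I cannot exclude that, but it is the less natural explanation. A protonated external aldimine commonly absorbs slightly to the red of the internal one. Higher pH also supplies more of the unprotonated amine needed for transimination, making formation within a dead time of a few milliseconds plausible at millimolar ornithine.

I would also consider a wavelength offset if the stock was measured on another instrument. That would affect every pH equally, however, so it cannot explain a shift confined to the alkaline mixes.

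My reading is that external aldimine has most likely formed, at least partly, within the dead time at alkaline pH. You could not extract its formation rate or occupancy from that peak position, and an unshifted peak at low pH could mean either slower formation or less accumulation. To secure the assignment, mix enzyme with each buffer without ornithine in the same instrument. I expect those peaks to stay near 420 nm, while the ornithine-containing samples lose their 425 nm band as PMP appears near 330 nm.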